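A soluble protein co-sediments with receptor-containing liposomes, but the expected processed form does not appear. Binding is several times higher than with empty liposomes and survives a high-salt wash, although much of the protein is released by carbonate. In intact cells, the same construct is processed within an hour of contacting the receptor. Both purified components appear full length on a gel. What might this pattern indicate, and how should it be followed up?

The likeliest explanation is that binding has been reconstituted but the processing enzyme is missing. Salt resistance with carbonate release suggests tight peripheral association without stable insertion. In cells, the receptor may present the protein to a separate protease or carry it to a compartment containing one.

Alternatively, processing may be autocatalytic or receptor mediated but need a trigger, such as endosomal pH, calcium, reduction or a bilayer the protein can insert into. Even lipids that support the receptor's own activity may not suit its partner. Less likely, the purified receptor binds but is inactive, since full length does not establish activity.

First confirm binding by flotation, because aggregates also sediment. Then treat the loaded liposomes with a membrane fraction, cytosol or conditioned medium from the cells, without protease inhibitors, including heated fractions and receptor-free liposomes as controls. In parallel, compare pH 5.5 and 7.4, with and without 1 to 2 mM calcium. Sample over four hours at 37 °C, blotting both pellet and supernatant beside the cellular product, since cleavage could release a fragment or remove the tag.

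If your protein should insert itself, also vary headgroup and chain length, with and without receptor, checking carbonate resistance and cleavage. For the bacterial toxin CdiA on BamA, start with DMPC at 25 °C, which supports self-cleavage where E. coli polar extract does not. Other pairs may differ.

Heat-sensitive rescue points to a missing protein, whereas rescue by buffer or lipid alone points to a trigger. If neither works, test bafilomycin and protease inhibitors, including a furin inhibitor, in cells if they are eukaryotic, and map the cleavage site by mass spectrometry. Confirm any candidate by knockout and by adding it purified to the liposomes, and try receptor in native membrane vesicles if that fails.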